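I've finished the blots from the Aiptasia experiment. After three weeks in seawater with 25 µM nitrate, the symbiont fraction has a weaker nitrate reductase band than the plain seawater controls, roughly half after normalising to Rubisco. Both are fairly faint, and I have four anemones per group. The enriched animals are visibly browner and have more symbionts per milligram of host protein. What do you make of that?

The enrichment seems to have worked, since browner animals with more symbionts are the classic response to extra nitrogen. The lower nitrate reductase signal is plausible, but I would treat a twofold difference between faint bands from four animals per group as provisional. It need not mean that they use less nitrate.

I would consider three explanations:

1. There may really be less enzyme per cell. Symbiodiniaceae on a steady nitrate supply can show very little, as it mainly accumulates when starved cells meet nitrate again. Your controls could even be responding to traces in fresh seawater. Denser populations also shade themselves and may exhaust the nitrate between water changes, so measure it just before the next one.

2. The normalisation may be producing the difference. Nitrogen-limited algae often make more Rubisco once supplied with nitrogen, so unchanged nitrate reductase could appear halved. Renormalise to a total protein stain, provided host contamination is similar, and ideally to symbiont number as well.

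3. The bands may be too faint to quantify reliably, because background subtraction alone can shift them considerably. Plot all eight values, then rerun the samples on one gel with more protein and a twofold dilution series of pooled extract. That will also reveal whether Rubisco is saturated.

Start with the images you already have. If Rubisco rises relative to total protein while nitrate reductase stays level, the reference explains the result. If the drop survives both renormalising and the rerun, I would believe it. Then multiply the signal per cell by symbionts per milligram of host protein, since twice as many cells with half as much enzyme would leave the total unchanged.

For a repeat, use six to eight anemones per group at each of days 0, 2, 7 and 21, spread across independent containers. Sample at the same hour and the same interval after feeding, because light and host ammonium both affect the enzyme. To catch the brief induction, also hold unfed animals in nitrogen-depleted seawater for 24 hours, then sample 0, 3 and 6 hours after adding nitrate in the light. These are coral timings, so pilot them in Aiptasia. Nitrate depletion from the water, or nitrogen-15 incorporation if uptake is slow, would tell you whether nitrate use has actually changed.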